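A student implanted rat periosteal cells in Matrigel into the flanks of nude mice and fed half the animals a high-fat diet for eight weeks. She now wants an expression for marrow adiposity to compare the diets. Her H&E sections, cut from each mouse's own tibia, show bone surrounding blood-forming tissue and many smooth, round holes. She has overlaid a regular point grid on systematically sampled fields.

Paraffin processing dissolves lipid, so each adipocyte leaves a hole. Inside a Matrigel graft, leftover gel can leave similar holes, which makes perilipin and lipid staining necessary there. These sections come from native tibia, which received no gel, so the usual identification by shape holds.

A randomly placed grid point hits fat with a probability equal to fat's share of the area. Therefore, adiposity = points on adipocytes / points on all marrow, including adipocytes. Do not score vessels or tears as fat. Pool the counts within each mouse, then compare diets using mice as replicates.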